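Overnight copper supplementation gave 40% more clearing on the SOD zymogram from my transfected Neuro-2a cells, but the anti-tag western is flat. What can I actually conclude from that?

Your result suggests more activity per SOD1 molecule, most likely because copper filled empty active sites. Overexpressed SOD1 is often incompletely metallated, so that is plausible, but you haven't measured copper occupancy or established a 40% rise in activity.

First check which band changed. The western reports only your construct, so the comparison holds only if you measured the tagged band separately from endogenous mouse SOD1. An EGFP fusion can run too close for that on 7.5% Tris-glycine gels. Both readouts also saturate: clearing is not proportional to activity over much of its range, and a western can easily miss a 40% difference in protein.

Rerun the lysates beside a twofold dilution series of the treated sample on both gel and blot, then calculate activity per tag signal. Repeat across three transfections, splitting each into treated and untreated wells so that transfection efficiency is matched. Include empty-vector cells with and without copper. If those lanes clear at the fusion's position, adjust the gel percentage or use SOD1-tdTomato, which separates better.

To test loading, incubate both EDTA-free lysates with about 50 µM copper sulfate for an hour before running. If the untreated sample catches up while the treated one barely changes, a copper-deficient pool is the likely explanation. No rescue is less informative, because maturation also needs zinc and disulfide formation. A direct claim about occupancy would need metal analysis of the purified protein.

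For now, you can say that copper increased in-gel SOD activity without a detectable change in tagged protein.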